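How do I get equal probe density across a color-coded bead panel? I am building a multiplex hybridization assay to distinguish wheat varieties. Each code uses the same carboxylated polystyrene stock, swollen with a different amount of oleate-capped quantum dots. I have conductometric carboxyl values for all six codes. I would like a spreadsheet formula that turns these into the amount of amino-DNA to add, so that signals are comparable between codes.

Those values cannot give you the DNA amounts. The dots concentrate at the bead surface and seem to block carboxyls, while their oleate apparently supplies groups accessible to protons but not to probes. A code can titrate higher than the parent stock yet couple only about a third as much. The evidence is too narrow to predict how this varies with dot dose, so each code needs its own measurement.

1. Set out replicate 5 mg samples of every code and the parent stock. Add beads swollen without dots to check for solvent effects, and samples that get no EDC to check for sticking.
2. Activate for one hour in MES at pH 5, using excess EDC and sulfo-NHS.
3. Move the beads into phosphate at pH 8 and leave them overnight with N-APPA. This amine couples as your DNA does, but carries a cleavable pyridyl disulfide. Try a larger amount too, to prove saturation.
4. Wash off everything unbound, then incubate in 4 mM TCEP for 45 minutes.
5. Spin down, keep the liquid, wash twice and pool all three fractions. Measure the freed 2-thiopyridone at 343 nm. With the beads gone, their different colors cannot distort the reading.
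6. Enter 10⁶AV/(εlm) in your spreadsheet to get nmol/mg. Here A is absorbance minus blank, V is pooled mL, ε is 8,000 M⁻¹cm⁻¹, l is the path in cm and m is mg of beads.

You now have an upper bound for each code. DNA is much larger than the reporter, so choose a common target below the lowest bound. Run a DNA input series on each code, hybridize with a labeled complement, and select inputs that give matching signals after subtracting each code's own fluorescence.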